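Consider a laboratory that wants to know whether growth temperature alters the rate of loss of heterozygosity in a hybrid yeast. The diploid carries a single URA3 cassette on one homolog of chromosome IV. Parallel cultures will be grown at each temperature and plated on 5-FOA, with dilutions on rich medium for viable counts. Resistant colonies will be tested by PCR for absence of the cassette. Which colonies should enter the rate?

Every resistant colony with confirmed cassette loss counts. A minimum number of supporting SNPs becomes relevant when events are inferred from diploid sequencing reads. There, in hybrid yeast, tracts of fewer than ten SNPs sometimes contain calls that fail to match spores of the same line. In this assay, growth reveals the event and PCR verifies it, so no read-based genotype enters the count and no SNP minimum applies. Apply a standard fluctuation estimator to the confirmed colony counts and viable cell numbers, and compare the rates and their confidence intervals between temperatures.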